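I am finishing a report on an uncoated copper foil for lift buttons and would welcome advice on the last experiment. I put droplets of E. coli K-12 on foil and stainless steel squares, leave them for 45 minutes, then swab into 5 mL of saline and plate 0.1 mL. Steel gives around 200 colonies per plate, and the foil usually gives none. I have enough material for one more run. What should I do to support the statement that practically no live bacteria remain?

Spend that run pressing hydrated Petrifilm directly onto foil and steel, alongside swabs of separate, equal squares. Swabs perform nearly as well as film on steel, but on copper the film can show 100–1,000 times more colonies. Cells hurt by copper seem able to recover on gel, whereas rubbing and elution probably finish them off. Your good steel recovery therefore cannot vouch for the blank foil plates.

Hold the 45 minutes, medium and incubation constant. Include a lighter inoculum for both metals so that the steel films are countable, and compare only matching inocula. Plate all the saline from the foil swabs, by filtration if necessary, because you currently examine just a fiftieth of it.

For each method separately, report mean log10(steel count) − mean log10(foil count). Enter zeros as below detection, making that reduction a lower bound. The swab figure is closer to standard efficacy tests, while the film better addresses your claim about survivors. The gap differs widely between products, so wait for your own films, and drop the claim if they show substantial growth.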